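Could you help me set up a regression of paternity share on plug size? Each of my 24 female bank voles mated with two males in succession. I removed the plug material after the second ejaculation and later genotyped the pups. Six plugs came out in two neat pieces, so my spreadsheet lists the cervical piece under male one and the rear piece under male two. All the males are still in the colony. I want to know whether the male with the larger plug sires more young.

Get your predictor from fresh single matings: rest each male for at least a week, pair him with an unmated female, and weigh that plug. A neat break can fall within the second male's material, leaving some of it in the cervical piece. Your entries would then shortchange him and credit his rival, distorting the very size difference you want to test. Weighing cannot recover the misplaced amount. Set both individual masses to missing for those six plugs, report the exclusions, and regress paternity on the difference between the rivals' single-mating plug masses.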